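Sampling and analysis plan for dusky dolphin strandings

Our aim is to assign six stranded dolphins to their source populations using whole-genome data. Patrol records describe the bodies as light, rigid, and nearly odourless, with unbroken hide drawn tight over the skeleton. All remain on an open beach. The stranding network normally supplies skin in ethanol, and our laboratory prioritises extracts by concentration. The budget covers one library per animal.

Light, rigid bodies with shrunken hide are mummified, which changes the preferred tissue. Their skin may give the richest, cleanest extracts while carrying the more fragmented DNA, so ranking by concentration could mislead us.

Teams will excise deep dorsal muscle and freeze it, free of ethanol, at −20 °C. They will take a surplus so that low-yielding extractions can be repeated and pooled. Because reports of muscle's advantage conflict, we will measure the DNA integrity number of both muscle and routine skin samples, then sequence each animal's most intact adequate extract.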